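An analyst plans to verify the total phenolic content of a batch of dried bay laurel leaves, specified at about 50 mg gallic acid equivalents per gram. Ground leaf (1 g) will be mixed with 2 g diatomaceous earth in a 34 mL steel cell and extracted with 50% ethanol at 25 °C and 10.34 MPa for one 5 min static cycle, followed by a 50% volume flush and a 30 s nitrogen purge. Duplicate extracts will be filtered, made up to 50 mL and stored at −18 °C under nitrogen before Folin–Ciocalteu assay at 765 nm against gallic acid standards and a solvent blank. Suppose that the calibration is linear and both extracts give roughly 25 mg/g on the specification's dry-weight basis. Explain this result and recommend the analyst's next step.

I first ask what this short programme assumes. Pressurized liquid extraction was developed largely for soils and similar solids, using hot solvent to speed desorption and diffusion. Pressure mainly keeps that solvent liquid. A single five-minute cycle therefore relies on heat, or on analytes that are already easy to reach.

Neither seems assured here. Bay leaves are leathery and waxy, with phenolics inside dried cells and partly associated with walls and proteins. Grinding exposes some, but the rest needs time for wetting, swelling and diffusion. At 25 °C, diffusion is several times slower than in a hot extraction, and 10.34 MPa does little to compensate. Could that leave half behind? I think it readily could. Matching duplicates would share the shortfall, and a linear calibration says nothing about recovery.

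I also consider oxidation during storage, but losing half at −18 °C under nitrogen is unlikely. A poor batch remains possible, although this procedure cannot establish that.

I would read 25 mg/g as the amount recovered by a mild, probably incomplete extraction, and would not reject the batch. The analyst should repeat with fresh leaf using the specification's extraction method or, if none is given, 50% ethanol at roughly 120–150 °C, with further cycles assayed separately until little more emerges. Re-extracting the original residue hot would directly test for phenolics left behind. I expect a substantially higher total, but only that measurement can show whether it reaches 50 mg/g.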